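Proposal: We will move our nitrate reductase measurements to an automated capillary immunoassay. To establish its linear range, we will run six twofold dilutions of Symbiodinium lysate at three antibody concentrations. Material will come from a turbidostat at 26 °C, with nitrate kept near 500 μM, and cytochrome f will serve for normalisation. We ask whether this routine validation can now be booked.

Review: A dilution series must start well above the detection limit, and this one starts from material whose richness is merely presumed. Continuous use of a pathway is weak evidence that its enzymes are abundant, since a modest stock may carry the whole flow.

If the turbidostat lysate begins near the floor, its dilutions will fall beneath it, and a capable instrument may be judged useless. On conventional westerns, Symbiodinium growing steadily at this nitrate concentration shows little or no nitrate reductase, although the explanation is unsettled. The capillary system might see more, but blank traces would show neither that it had failed nor that the cells had stopped assimilating nitrate.

Please add a preliminary run before booking the series. Withdraw cells into nitrogen-free medium for four days, restore 500 μM nitrate in the light without ammonium, and prepare lysates promptly at three and six hours. Compare these with turbidostat lysate and purified plant enzyme. The induced samples should give a much larger peak. If they do, make the dilutions from the strongest one.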